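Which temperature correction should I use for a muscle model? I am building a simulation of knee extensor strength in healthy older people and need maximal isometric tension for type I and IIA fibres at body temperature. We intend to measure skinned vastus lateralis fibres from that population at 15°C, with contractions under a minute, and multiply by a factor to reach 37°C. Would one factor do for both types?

Measure at 37°C directly, since any error in an assumed factor passes into your strength predictions. Both fibre types tolerate around three minutes of full isometric activation there with the following protocol, and you can expect about 95% to be usable.

Fix the ends with glutaraldehyde and clip at the fixed points. Activate once at 15°C, relax and reset sarcomere length to 2.65 µm. Warm over 1–2 minutes, re-zero force, pre-activate and activate again, keeping any oscillation to 0.05% of fibre length. Give your model the warm plateau tension for each type.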